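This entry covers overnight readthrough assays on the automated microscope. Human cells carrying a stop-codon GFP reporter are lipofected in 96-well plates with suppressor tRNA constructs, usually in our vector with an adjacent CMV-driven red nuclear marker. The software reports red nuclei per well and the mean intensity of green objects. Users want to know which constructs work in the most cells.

1. Supply the marker on its own plasmid. A strong Pol II cassette beside the Pol III gene can reduce responding cells severalfold, to below 2% by 20 hours.
2. Do not rely on inverting it, because tandem and convergent layouts are both affected.
3. Counterstain all nuclei and score the green percentage of live cells. Red counts and green-object intensity can stay normal despite the loss.
4. Include copy-matched wells receiving only the tRNA gene's marker-free plasmid. Supporting evidence is limited, and these wells show whether co-transfection preserves activity.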